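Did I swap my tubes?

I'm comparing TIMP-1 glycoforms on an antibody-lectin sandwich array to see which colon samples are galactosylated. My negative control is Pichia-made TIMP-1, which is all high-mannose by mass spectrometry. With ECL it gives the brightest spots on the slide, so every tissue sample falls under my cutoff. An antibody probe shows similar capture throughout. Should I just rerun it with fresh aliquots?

Readings like these can arise with correctly labeled tubes. ECL, GSL-1 and EEL can bind yeast glycoproteins showing only high-mannose N-glycans, and ECL and GSL-1 signals can surpass those from galactosylated forms. Your cutoff may therefore be concealing positives.

Rebuild it from tissue TIMP-1 digested with β1-4-galactosidase, using the replicate mean plus three standard deviations once those wells read near buffer. Count samples that exceed it and lose signal relative to mock digests. Not every lab sees this effect, so check by digesting the yeast protein too. Its signal should persist.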